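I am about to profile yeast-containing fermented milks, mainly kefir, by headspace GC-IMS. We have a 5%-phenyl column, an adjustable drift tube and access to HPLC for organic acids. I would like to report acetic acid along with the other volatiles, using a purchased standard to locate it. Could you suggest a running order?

With yeast present, your milks can contain both ethyl acetate and diacetyl. On one setup, these jointly imitate three acetic acid peaks, and kefir's own acid can stay invisible at hundreds of mg/L. That varies between laboratories sharing your column type, so begin with individual standards of all three. Next, see whether comparable milks with equal or higher HPLC acid show your candidate peaks. If not, tentatively reassign those matching either aroma standard. Change conditions only for overlap: use a drift tube near 120 °C for diacetyl, or try a polar column, and recheck the standards. For now, quote acid from HPLC.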